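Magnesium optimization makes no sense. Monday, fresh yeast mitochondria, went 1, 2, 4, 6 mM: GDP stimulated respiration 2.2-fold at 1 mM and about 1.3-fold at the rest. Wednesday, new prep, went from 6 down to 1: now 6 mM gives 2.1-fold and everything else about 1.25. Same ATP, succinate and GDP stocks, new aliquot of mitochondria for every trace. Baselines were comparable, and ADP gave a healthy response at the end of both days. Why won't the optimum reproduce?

Your response is following run order. The first trace gave about 2.2-fold on both days and every later one about 1.3, whatever the magnesium. The two first traces suggest that 1 and 6 mM work about equally well.

Fresh yeast mitochondria can give one large GDP response, then settle within half an hour at a smaller one that holds for hours. That is very likely what you have, although the mechanism is uncertain. Steady baselines and a healthy final ADP response argue against general deterioration or uncoupler carryover.

Run the first GDP trace at 2 mM magnesium and report it separately, since reversing or randomizing the order only moves the false optimum. Starting 15 to 30 minutes later, repeat until two consecutive responses agree, noting the time since isolation. Then compare magnesium concentrations in balanced order, with a 2 mM reference repeated throughout and at the end. Subtract each trace's own baseline, and replicate, because the increments are small.

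If the response won't settle, check these:

1. The stock may be losing kinase activity, through inactivation or escape from the intermembrane space. Keep it concentrated, around 10 to 20 mg/mL in 0.6 M sorbitol, and divide it immediately into single-use portions on ice with a cut tip. Adding purified nucleoside diphosphate kinase to a weak trace should rescue it if enzyme activity is limiting.
2. A working nucleotide solution may change after first use, perhaps through mitochondria introduced on a shared syringe. Use single-use aliquots and clean tips.
3. Something may remain in the chamber, especially oligomycin or carboxyatractyloside if you use them. Run those last, and wash the chamber and stopper with ethanol if compatible, then BSA and plenty of water.

To separate them, change one thing per trace: fresh nucleotides with clean tips, a thoroughly cleaned chamber, then an untouched portion of mitochondria.

To study the large response itself, use one first trace per prep at a matched time after isolation. Delaying one prep's first trace by an hour will test whether time alone removes it. Unless you need the full curve, I'd settle on magnesium 1 to 2 mM above total nucleotide and move on.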